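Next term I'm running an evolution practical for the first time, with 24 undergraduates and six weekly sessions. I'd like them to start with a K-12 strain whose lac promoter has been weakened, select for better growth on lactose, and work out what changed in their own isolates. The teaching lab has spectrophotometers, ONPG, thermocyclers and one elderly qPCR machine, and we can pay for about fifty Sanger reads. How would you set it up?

I would have twelve pairs select independent isolates and test for both promoter mutations and lac amplification, since amplified isolates give parental Sanger reads.

1. In week one, plate about 100 million washed cells from separate overnight cultures on M9 with 0.2% lactose and any required supplements. Incubate at 37 °C for two to five days.
2. In week two, each student restreaks one large colony on lactose. Have the purified isolates frozen.
3. In week three, run ONPG assays on glycerol-grown cultures with and without 1 mM IPTG, alongside the parent and wild type. High uninduced activity suggests lacI or operator mutations.
4. In week four, amplify and sequence the promoter through early lacZ, using 26 reads including controls. Start daily LB passages.
5. In week five, run genomic qPCR on lactose-grown cells for lacZ and a distant single-copy gene, allowing two runs with the parent in each. Plate the passaged cultures on MacConkey lactose, where pale or sectored colonies suggest unstable amplification.
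6. In week six, pool and interpret the results, having spent the spare reads on repeats and lacI.

Pilot the selection and qPCR before term, because a leaky parent may form a lawn. If it does, enrich by serial 1:100 transfers in liquid lactose medium. Keep the pilot isolates as spares.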